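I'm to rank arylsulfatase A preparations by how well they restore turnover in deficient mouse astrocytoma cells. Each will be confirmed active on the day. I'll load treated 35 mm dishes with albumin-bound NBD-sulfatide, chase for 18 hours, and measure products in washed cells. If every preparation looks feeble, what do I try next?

Spoiled enzyme is the obvious suspect, but the same-day test covers that.

What bothers me is separating the sample and reading only one side. Anything that favours the other side goes uncounted. Serum metabolites can read low after protein precipitation, probably because they travel with the discarded protein.

My discard is the chase medium, and these fluorescent products are known to be largely exported. I'd be aspirating the evidence of rescue and rejecting good enzyme.

So I'll save that medium, concentrate its lipids on C18, and measure products by thin-layer chromatography. I'll also replace albumin, because sulfatide is anionic and a DNA carrier gets three to four times as much into this line. Each dish will receive 5 nmol dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD, for 6 hours before the wash and chase.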